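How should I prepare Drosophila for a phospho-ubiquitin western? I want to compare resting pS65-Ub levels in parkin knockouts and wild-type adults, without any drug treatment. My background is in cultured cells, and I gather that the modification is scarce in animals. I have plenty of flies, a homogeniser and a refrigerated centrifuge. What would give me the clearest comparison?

Use a detergent extract of the entire animal. Scarcity makes it tempting to concentrate mitochondria first, but doing so can leave the knockouts looking nearly normal. Their pS65-Ub is mainly on damaged, often greatly enlarged muscle mitochondria. These may go down with the debris in the clearing spin, or break into pieces that stay up at 10,000 × g. Neither route is established, although you can investigate by blotting every pellet and supernatant beside total lysate.

Put 5–20 young, age-matched flies into 180 µL of cold RIPA containing protease and phosphatase inhibitors. Disrupt them with ceramic beads in three 10-second bursts, cooling in between, and rest the tubes on ice for 10 minutes. Centrifuge at 21,000 × g for 5 minutes, then respin 90 µL of the supernatant for 10 minutes and keep 50 µL. These pellets can go because the membranes have already been solubilised.

Run 30 µg per lane and divide the signal by a total-protein stain. Expect strong staining in the knockouts and almost none in young controls. Genuine signal should disappear after USP2 treatment.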